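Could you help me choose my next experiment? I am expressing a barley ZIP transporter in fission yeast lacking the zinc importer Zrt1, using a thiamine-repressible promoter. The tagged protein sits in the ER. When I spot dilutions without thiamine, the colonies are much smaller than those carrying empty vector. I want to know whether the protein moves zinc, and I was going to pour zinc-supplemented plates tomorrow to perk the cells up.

Pour plates with TPEN, a chelator that enters cells, first. An ER ZIP may release enough zinc into the cytosol to slow even an uptake mutant. Supplementing could make your cells sicker, which might merely reflect two unrelated stresses.

Spot both strains without thiamine, with and without 20 µM TPEN, using less if the vector strain suffers. Look for the barley strain's own colonies to enlarge. Removing zinc should not ease an expression burden, so rescue is consistent with transport into the cytosol. No rescue leaves the question open, especially as this advice extrapolates from one transporter in budding yeast.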